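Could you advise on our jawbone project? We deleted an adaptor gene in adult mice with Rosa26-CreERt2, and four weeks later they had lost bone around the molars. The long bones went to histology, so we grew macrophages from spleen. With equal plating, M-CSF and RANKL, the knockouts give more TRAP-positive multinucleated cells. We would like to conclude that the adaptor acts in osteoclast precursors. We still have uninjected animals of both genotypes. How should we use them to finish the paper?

Keep those animals uninjected, and delete the gene in their cells after isolation. Your spleen cells spent four weeks in a body where every tissue could be affected. Changed cytokines or hormones may have sensitised them, or altered which precursors settled in the spleen. Such effects can persist in defined medium and could account for all the extra osteoclasts. Injecting another cohort would reproduce that ambiguity.

Here is what I would do.

1. Make splenic macrophages separately from each floxed CreERt2 mouse and each Cre-negative littermate.
2. Before any RANKL, expose one portion to 4-hydroxytamoxifen and a matched portion to vehicle. Try 300 nM for 72 hours, and change that if deletion is poor or cells die.
3. Check the adaptor itself by blot or genomic qPCR. A fluorescent reporter may recombine more readily than your allele.
4. Run M-CSF alone, your usual RANKL dose and a submaximal dose, because saturated cultures can conceal an increase. Repeat your counts, and add secreted TRAP and resorption on hydroxyapatite.
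5. Work out the treated-minus-vehicle change for every mouse. Take the Cre-negative average away from the Cre-positive average, and compare the resulting confidence interval with your original increase.

Should the increase reappear, you have support for your conclusion. Should good deletion leave an effect near zero, with your original increase outside the interval, the adaptor more probably works elsewhere. Lineage-restricted Cre crosses would then tell you where. Bear in mind that the dish can miss roles in earlier progenitors or roles dependent on tissue signals, and consider deleting paralogues together before ruling out the family.

There is too little evidence to say how common carry-over is. Until you have tested it, write that spleen cells from knockout mice form more osteoclasts, and that this could reflect either the gene's action within them or their previous environment.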